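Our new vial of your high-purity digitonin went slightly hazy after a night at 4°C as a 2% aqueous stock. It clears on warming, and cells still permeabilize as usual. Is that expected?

Yes, that's normal. Digitonin has limited solubility in cold water, and even high-purity material can turn hazy at 2%, with some variation between lots. Since it clears on warming and your cells permeabilize as usual, you can carry on using it.

Warm the stock until it's completely clear, mix it, and let it cool to room temperature before pipetting. If gentle warming isn't enough, a few minutes at about 95°C will usually do it. Avoid spinning or filtering out the haze, as that removes digitonin and weakens the stock.

For convenience, freeze small aliquots at -20°C and warm one when needed, keeping any refrigerated stock for only about a week. A 1% stock tends to stay clear longer, or you can use DMSO if your assay tolerates it. Make a fresh solution if the haze ever stops clearing with heat or permeabilization drops off.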